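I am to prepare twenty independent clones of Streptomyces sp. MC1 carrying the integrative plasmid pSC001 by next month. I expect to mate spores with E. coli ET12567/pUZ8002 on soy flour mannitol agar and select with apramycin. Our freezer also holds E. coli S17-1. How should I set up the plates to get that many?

First I must pour casein starch agar. MC1 grows on soy flour mannitol, but pSC001 matings there give no plasmid-bearing colonies, for reasons that remain unsettled. On casein starch they do. Per liter, I need 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7.0, with 10 mM MgCl₂.

The donor comes next. For this strain, plasmid and agar, S17-1 typically delivers 10 to 30 times the yield of ET12567/pUZ8002. With an unfamiliar isolate I would compare both donors on both media, but here the choice is clear.

I'll give the spores ten minutes at 50 °C and two hours in broth at 37 °C, then spread 10⁷ with 10⁷ washed donors. After 14–20 hours at 30 °C, I'll overlay with nalidixic acid and apramycin, each at 50 µg/mL of total plate volume. Plasmid-free controls should remain empty.

On day ten I want the yellow, shiny, creamy colonies without spores, since that is how MC1 integrants look on these plates. I'll restreak on selective agar without added magnesium and freeze twenty that pass PCR across both integration junctions.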